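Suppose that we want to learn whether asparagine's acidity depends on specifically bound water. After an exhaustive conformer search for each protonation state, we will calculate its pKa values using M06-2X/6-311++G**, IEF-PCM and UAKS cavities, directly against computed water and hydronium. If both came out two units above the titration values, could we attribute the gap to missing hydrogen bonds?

An overlooked conformer is the natural worry, but the exhaustive search makes it unlikely. More troubling is that an uncalibrated model's discrepancy is being read as chemistry. Whenever a solute is enclosed in a surface, part of its electron density falls outside, and the bookkeeping for that part can favour one charge state over another.

Asparagine's zwitterion and anion are both susceptible. This setup can overestimate amino acid pKa by about the supposed amount, probably partly through that bookkeeping. We might thus credit bound water with a gap that depends on the continuum formulation.

Before interpreting it, repeat all single points, including water and hydronium, with explicitly compensated D-PCM. Keep the basis, and use `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. This typically trims root-mean-square error by 0.5–1 unit, provided that the last keyword is present. Then compare asparagine's signed errors with those of other amino acids, allowing for ordinary errors of about one unit for carboxyls and nearly two for amino groups.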